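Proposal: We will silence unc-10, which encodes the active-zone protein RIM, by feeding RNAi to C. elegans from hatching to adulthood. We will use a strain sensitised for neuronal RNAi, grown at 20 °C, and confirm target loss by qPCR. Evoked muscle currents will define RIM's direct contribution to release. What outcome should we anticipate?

Review: Worm neurons notoriously resist feeding RNAi, but your sensitised strain addresses that. I am less comfortable equating everything a removal does with one component's direct job. Components often support others, so taking one away can cost several functions. Swapping out the segment that keeps trypsin inactive, for example, also lowers its yield, possibly because that segment assists folding.

I expect smaller currents, but any decline in RIM's partners during development would be counted as RIM's own contribution. In fly motor neurons, Rbp RNAi depletes Unc-13A nearly as much as unc-13 RNAi does, and also reduces cac and Rim transcripts. Worms may not do this, but your qPCR cannot establish that only one gene changed.

Please add unc-13, rimb-1 and the calcium channel gene unc-2 as primary readouts, against non-targeting RNAi in the same strain. Plan replicates to detect a 30–50% reduction, confirm losses by staining, and benchmark them against direct unc-13 knockdown.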